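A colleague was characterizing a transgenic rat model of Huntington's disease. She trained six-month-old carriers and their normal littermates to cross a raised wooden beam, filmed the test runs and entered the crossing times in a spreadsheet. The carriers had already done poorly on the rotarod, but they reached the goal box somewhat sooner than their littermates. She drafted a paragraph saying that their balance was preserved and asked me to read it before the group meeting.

A crossing time reflects haste as well as skill, so an impaired animal can arrive first. Among Huntington's mouse models, BACHD animals can beat controls on poles and beams from 2 to 12 months, and young N171-82Q animals can descend poles sooner, despite rotarod deficits. Poor braking and eagerness to leave a height are possible, untested explanations.

The paragraph therefore needs more than times behind it. I suggested that she have the films scored with genotypes hidden, separating the wait before starting from the crossing itself and counting foot slips and falls. She should then compare both times and errors with two-sided tests and set them beside each rat's rotarod score. Quick crossings with extra slips would point to poor control. Preserved balance on this beam becomes a reasonable reading only if errors are also near littermate levels.

Laboratories disagree about the direction even in mice, and rats may behave differently. Before predicting anything for her next cohort, she should pilot this line at the intended age on her own beam.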